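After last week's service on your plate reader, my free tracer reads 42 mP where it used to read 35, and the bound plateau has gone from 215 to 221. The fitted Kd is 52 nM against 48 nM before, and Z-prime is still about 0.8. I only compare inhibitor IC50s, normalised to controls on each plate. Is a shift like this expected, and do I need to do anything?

Yes, a small shift is normal after a service, and you can carry on. Both ends moved by 6 to 7 mP, which suggests a slightly changed G factor. Your window is essentially identical (179 versus 180 mP), the Kd difference is within ordinary scatter, and normalising to plate controls removes the offset, so old and new IC50s remain comparable.

- Record the service date and new control values, and update any absolute mP acceptance limits.
- If you normally include a reference inhibitor, its next IC50 will give you confirmation at no extra effort.
- If you prefer the old numbers, recalibrate the G factor with your usual standard, though your comparisons don't require it.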